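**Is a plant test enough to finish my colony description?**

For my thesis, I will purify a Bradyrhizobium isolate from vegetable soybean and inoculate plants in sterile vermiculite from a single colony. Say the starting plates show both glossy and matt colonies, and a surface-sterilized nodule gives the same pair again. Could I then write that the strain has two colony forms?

**Best answer**

A single colony can contain two different bacteria, and both can come back out of a soybean nodule, even if one cannot nodulate by itself. Your plant test would therefore leave a mixture entirely possible.

Try pulling the cells apart. Screen a few weak solutions of sodium deoxycholate in buffer and use one that keeps both types alive, or you may mistake killing for cleaning. Restreak a bit of one colony for reference, then vortex the rest at full speed for five minutes, half in that solution and half in buffer only. Deoxycholate treatment has done the job after streaking failed, though simple vortexing might have done it too.

Give dilution plates a week or more. Replate several glossy and matt colonies and fingerprint them by BOX-PCR.

If they keep producing both forms, say that purity is unresolved. If they stay distinct but match genetically, they are probably variants. If they breed true with clearly and consistently different fingerprints, identify both and repeat your plant test with each.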